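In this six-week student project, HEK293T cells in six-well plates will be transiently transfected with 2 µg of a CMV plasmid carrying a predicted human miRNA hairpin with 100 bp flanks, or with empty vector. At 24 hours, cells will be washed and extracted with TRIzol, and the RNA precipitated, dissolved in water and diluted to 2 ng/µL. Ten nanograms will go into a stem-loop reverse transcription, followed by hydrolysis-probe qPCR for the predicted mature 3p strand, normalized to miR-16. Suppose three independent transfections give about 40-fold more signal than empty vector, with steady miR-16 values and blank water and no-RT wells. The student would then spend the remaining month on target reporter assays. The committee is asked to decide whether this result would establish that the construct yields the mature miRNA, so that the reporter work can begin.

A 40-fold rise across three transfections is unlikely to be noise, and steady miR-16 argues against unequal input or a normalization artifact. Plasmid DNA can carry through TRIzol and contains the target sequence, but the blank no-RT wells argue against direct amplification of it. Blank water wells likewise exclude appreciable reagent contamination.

Direct amplification, however, is not the only route from plasmid to signal. The reverse PCR primer recognizes a sequence supplied by the stem-loop primer, which the plasmid lacks. Plasmid would therefore be a poor template until an enzyme extended that primer on it, and reverse transcriptase can copy DNA. Omitting the enzyme could remove a DNA signal along with the RNA signal.

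This shows a gap in the control, but not whether the gap matters. That could be shown only by experiment, and the evidence so far is limited: plasmid encoding a hairpin can give a strong signal, mostly dependent on reverse transcription, and enough survives TRIzol extraction of transfected cells to inflate the result. Empty vector lacks the sequence and cannot control for it.

The committee should not accept the result yet. The student should digest 5 µg of each RNA with 4 units of DNase I for an hour at 37°C, inactivate it, and assay 10 ng beside a mock-treated aliquot. Plasmid alone, carried through both treatments, will confirm digestion. A collapse of the enrichment would identify DNA as its source. If it persists, a small RNA northern blot should confirm a product near 22 nucleotides, since the precursor also contains the sequence, and reporter work can then begin.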